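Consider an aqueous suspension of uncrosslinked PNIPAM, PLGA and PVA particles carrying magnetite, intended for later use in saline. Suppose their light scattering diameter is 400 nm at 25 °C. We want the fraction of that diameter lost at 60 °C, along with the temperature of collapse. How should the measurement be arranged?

The fraction lost is 1 − D(hot)/D(cold). In water, slower passage through the transition increases D(hot). Holds slow that passage, so stepping can drive this blend's fraction almost to zero.

Hence obtain D(hot) by jumping from 25 to 60 °C, and quote the rate; about 13 °C/min works. Two endpoints cannot locate the collapse, so step separately through 30–36 °C.

Saline adds time as a variable for hot free PNIPAM, which aggregates for hours, and possibly for blends. There, read promptly at a fixed delay against a water control, and specify medium and elapsed time.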